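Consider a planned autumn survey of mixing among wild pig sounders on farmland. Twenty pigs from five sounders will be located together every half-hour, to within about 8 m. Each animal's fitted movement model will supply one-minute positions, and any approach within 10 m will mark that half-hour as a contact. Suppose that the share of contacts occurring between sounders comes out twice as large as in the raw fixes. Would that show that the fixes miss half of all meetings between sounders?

A share depends on its denominator, and this one consists largely of close companions whose paths have been reconstructed independently. An estimated path is free to miss its own measurements. If two such paths stray differently, by distances comparable to the criterion for contact, a recorded association can drop out of the count.

Here the denominator is dominated by sounder-mates. Their rates can decline after interpolation, and independent smoothing is the probable, though unproven, cause. Thirty predictions per window may not rescue them, because each closely resembles the one before. If contacts between sounders are a small minority, their share would roughly double either if they doubled or if contacts within sounders halved. The analyst might thus announce newly discovered mixing when much of the change was lost companionship.

The proposed conclusion does not follow from the share. Interpolation does reveal rare meetings, but its losses among group-mates can be larger than its gains, and the two must be counted separately. Tabulate absolute daily rates for every pair, raw and interpolated, in half-hour units. Divide the table into pairs within and between sounders, and mark which are gained, lost, raised or lowered. Examine the fitted separations at times of recorded contact, and repeat the calculation at 5 and 15 m. Report additional meetings between sounders as predicted counts, and if contacts within sounders have been erased, show their raw rates next to the modelled ones.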